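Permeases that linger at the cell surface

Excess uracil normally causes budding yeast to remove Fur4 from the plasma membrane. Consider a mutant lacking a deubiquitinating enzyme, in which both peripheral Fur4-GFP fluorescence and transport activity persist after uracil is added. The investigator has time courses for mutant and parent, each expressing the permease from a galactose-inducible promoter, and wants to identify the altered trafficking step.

These curves cannot separate slow entry from increased return. Cycloheximide can, because it triggers Fur4 endocytosis while preventing detectable recycling. Evidence for this block is narrow, so verify it first. Repress the promoter with glucose, internalize Fur4 by carbon starvation in vps37Δ cells, and restore glucose with or without 0.1 mg/ml cycloheximide. Only untreated cells should recover surface signal.

Next, add the drug to mutant and parent bearing surface Fur4, and plot log percentage of initial uptake against time. Slower loss indicates impaired internalization. Equal slopes favor increased recycling, without excluding a slight entry defect.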